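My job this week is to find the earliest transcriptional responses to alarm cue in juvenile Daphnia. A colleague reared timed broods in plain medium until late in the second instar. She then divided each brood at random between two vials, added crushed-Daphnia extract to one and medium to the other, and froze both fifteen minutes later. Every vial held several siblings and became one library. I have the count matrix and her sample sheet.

Late-instar material makes me think about the molt cycle. Broods of identical age can sit at different distances from their next molt, and when whole broods are reared under different treatments, one group may end up behind. Premolt genes then appear to respond to the treatment. That would call for matching broods on kkv and nvd1 before testing.

Here, though, every brood supplies both sides of the comparison. The siblings grew up together and were randomly separated only a quarter of an hour before freezing. That leaves no time for a meaningful developmental lag, and an advanced brood is equally advanced in its treated and control vials. Phase cannot pile up on one side.

I will therefore run the ordinary paired analysis. After checking library quality and labels, I will fit `~ brood + treatment`, test the treatment coefficient, and control the false discovery rate. The brood term already absorbs whatever the two halves share, including their phase. Pairs may lie far apart on the PCA, but that is no reason to drop any.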